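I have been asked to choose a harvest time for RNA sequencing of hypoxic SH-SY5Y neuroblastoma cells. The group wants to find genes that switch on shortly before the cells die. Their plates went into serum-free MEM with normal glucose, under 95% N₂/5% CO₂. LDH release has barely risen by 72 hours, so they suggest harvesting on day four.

Before picking a time, I need evidence that these cells are heading towards death. Taking serum away can largely abolish hypoxic injury in neuroblastoma cells that still have glucose. They apparently make less protein, so glycolysis covers their ATP needs. A day-four harvest might just give us the transcripts of resting survivors.

I will equilibrate complete medium containing 10% fetal calf serum under the gas mixture for about 15 hours, then put it on unstarved cells immediately before hypoxia. The effect is known from one line, and serum withdrawal worsens death in some non-neuronal tumour lines, so I will compare both media, in hypoxia and normoxia, at 24, 48 and 72 hours.

Percent LDH release will be 100 × (sample − blank)/(maximum − blank), using cell-free medium and Triton-lysed wells for each condition. I will also measure ATP per unit protein at 12 hours and include 5 µg/mL cycloheximide, which should protect by slowing translation. Then I can schedule the harvest ahead of a demonstrated rise in LDH.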